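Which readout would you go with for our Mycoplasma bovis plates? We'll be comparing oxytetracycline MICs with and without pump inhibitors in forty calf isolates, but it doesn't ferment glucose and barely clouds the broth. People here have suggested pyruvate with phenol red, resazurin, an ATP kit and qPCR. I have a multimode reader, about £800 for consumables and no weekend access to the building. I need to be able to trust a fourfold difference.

I'd use pyruvate with phenol red. It is well established for M. bovis MICs, cheap enough to replicate properly, and can resolve a fourfold shift. Resazurin is my fallback if the colour change is weak, provided uninoculated medium doesn't reduce it. ATP and qPCR would stretch your budget across forty isolates.

Use PPLO broth with serum, 0.5% sodium pyruvate and phenol red at about pH 7.6, inoculating 200 µL wells at 10^3 to 10^5 CCU/mL from titred frozen aliquots. Seal well and incubate at 37 °C. Setting up on Monday or Tuesday allows readings at 48 and 72 hours. Score when the growth control changes colour, since oxytetracycline endpoints drift upwards, and use the 560/430 nm absorbance ratio for a consistent cutoff.

Pilot PG45 and three or four isolates first, choosing inhibitor doses at or below a quarter of their MIC that don't delay the colour change. Slower growth can masquerade as potentiation, especially with CCCP. If you use reserpine, the customary 20 µg/mL can itself inhibit M. hyopneumoniae, for which 5 µg/mL is a safer start. M. bovis may differ, so try 5, 10 and 20 µg/mL without antibiotic and take the highest that passes both checks.

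Then run paired series on the same plate on three separate occasions, with inhibitor-only, solvent and uninoculated controls, plus PG45 in each run. Accept a shift that reaches fourfold in at least two runs and goes the same way in the third. Buy one serum lot for the whole study.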